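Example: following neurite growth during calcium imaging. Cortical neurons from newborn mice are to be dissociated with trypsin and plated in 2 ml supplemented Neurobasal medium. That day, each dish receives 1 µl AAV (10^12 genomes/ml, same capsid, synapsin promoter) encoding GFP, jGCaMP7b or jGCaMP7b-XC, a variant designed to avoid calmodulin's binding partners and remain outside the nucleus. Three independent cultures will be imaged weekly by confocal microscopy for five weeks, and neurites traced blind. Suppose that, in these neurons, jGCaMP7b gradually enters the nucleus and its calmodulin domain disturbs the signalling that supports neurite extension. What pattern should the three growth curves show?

What I would actually be tracing is fluorescence above background, which for the indicators depends on both protein abundance and calcium. Dim branches could disappear and mimic poor growth. However, jGCaMP7b has relatively bright resting fluorescence, and accumulating expression should improve visibility, so this is unlikely to create a deficit that widens over weeks. Without any toxicity, I would expect three similar curves, perhaps with both indicators slightly below GFP early on.

Could XC look gentler simply because less is made? Matching capsid, promoter and dose doesn't guarantee equal protein, but nothing here suggests the large shortfall needed to spare neurons over five weeks. Lower expression would also leave XC near GFP, provided it remained traceable. It would affect my explanation for the protection, which immunostaining for the shared GFP domain could check, more than the ordering.

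I therefore expect all three curves to rise together for roughly the first week or two. GFP and jGCaMP7b-XC should continue close together, levelling off as the neurons mature. The jGCaMP7b curve should fall progressively below them as nuclear indicator accumulates, reaching a lower plateau and possibly declining late.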